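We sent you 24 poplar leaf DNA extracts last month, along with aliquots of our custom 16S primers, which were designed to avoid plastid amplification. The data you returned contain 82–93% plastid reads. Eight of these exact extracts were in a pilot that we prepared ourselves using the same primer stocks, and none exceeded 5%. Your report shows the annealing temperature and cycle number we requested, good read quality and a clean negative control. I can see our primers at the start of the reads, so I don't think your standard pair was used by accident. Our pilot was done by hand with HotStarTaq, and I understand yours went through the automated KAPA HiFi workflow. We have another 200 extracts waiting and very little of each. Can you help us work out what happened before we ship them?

The likeliest cause is our switch to KAPA HiFi. Plastid-avoiding primers usually rely on mismatches near their 3′ ends. HotStarTaq leaves these intact, but a proofreading enzyme can remove them and then amplify plastid DNA efficiently. The rest of the primer survives, so the reads still appear to start with your sequence.

Not every primer fails with a proofreading enzyme, so please hold the 200 extracts while we make two checks:

- We'll examine the untrimmed plastid reads. If the discriminating primer bases now match the plastid sequence, that shows primer editing without using any DNA.
- We'll compare both enzymes on three or four pilot extracts, using leftovers where possible, with a mock community and a blank. Running HotStarTaq both manually and on the robot will separate enzyme effects from handling.

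If the primers are unedited, the next suspect is lower stringency in KAPA's buffer at the same annealing temperature, which a gradient would test.

Either way, the simplest fix is HotStarTaq under your pilot conditions for the first PCR, keeping KAPA for indexing. To use KAPA throughout, reorder each discriminating primer with a phosphorothioate bond between its last two bases to block editing, and include it in the same test. A plastid-blocking PNA is a fallback that would need its own pilot.

Ship once the test is back to about 5% plastid. The first 24 should then be remade from extract, since their remaining bacterial reads won't be directly comparable with the new libraries.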